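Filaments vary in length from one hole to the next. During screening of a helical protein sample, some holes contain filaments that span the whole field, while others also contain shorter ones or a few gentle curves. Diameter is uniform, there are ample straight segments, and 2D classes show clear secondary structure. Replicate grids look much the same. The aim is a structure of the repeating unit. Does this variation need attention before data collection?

No, go ahead and collect. Variable length and gentle curvature are normal, often reflecting breakage and flow during blotting. Reconstruction uses short segments, so the uniform diameter, plentiful straight stretches and detailed 2D classes are what count.

Choose holes with thin ice and well separated filaments, whatever their length. During processing, extract overlapping segments spaced by one or a few helical rises, avoid ends and crossings, and let 2D classification remove the bent ones. Keep all segments from each filament in the same half-set so that their overlap doesn't inflate the resolution estimate.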